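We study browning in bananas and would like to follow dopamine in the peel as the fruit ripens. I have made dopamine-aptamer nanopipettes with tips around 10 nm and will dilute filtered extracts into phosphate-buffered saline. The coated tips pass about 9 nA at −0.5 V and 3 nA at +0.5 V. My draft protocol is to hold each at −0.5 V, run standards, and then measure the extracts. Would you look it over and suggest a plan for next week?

Make one main change, which is to quantify from the 3 nA side. A dopamine aptamer that contracts concentrates its charge, boosting your larger current and suppressing your smaller one. Contraction probably also impedes ions in both directions. At −0.5 V the net change may be almost nothing, even with plenty of dopamine, whereas at +0.5 V both effects lower the current.

Begin by confirming that your tethered aptamer contracts, for which a frequency increase on a quartz crystal microbalance is a good sign.

Next, collect whole sweeps in buffer and fresh standards. Calibrate the fractional drop, 1 − I/I_buffer, at +0.5 V. Expect roughly a tenth at saturation, which may arrive well below the solution dissociation constant.

Then measure several dilutions of each extract at matched salt and pH, using those on the sloping part of the curve.

Binding should push log10(|I(+V)|/|I(−V)|) below its starting value of about −0.5. I can't vouch for this behaviour in peel extract, so examine both polarities and run a scrambled-sequence tip, which should stay steady unless something is fouling it.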